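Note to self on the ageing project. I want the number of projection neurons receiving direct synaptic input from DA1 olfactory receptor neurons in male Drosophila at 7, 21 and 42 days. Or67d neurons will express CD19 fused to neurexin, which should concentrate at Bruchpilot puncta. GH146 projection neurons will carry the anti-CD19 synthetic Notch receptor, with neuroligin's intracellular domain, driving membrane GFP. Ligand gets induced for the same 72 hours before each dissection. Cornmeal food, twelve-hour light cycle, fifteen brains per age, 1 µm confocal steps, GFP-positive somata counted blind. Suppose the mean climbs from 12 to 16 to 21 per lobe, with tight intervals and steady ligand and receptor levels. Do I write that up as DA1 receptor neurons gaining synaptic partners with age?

What I'd actually have is more GFP-positive somata in older flies. Counting error seems an unlikely cause, since 1 µm steps resolve these cell bodies, scoring is blind and the change is large. Steady ligand and receptor levels argue against a simple increase in expression. Neurexin and neuroligin targeting favours synapses without guaranteeing them, so contact with nearby dendrites could contribute, though it would have to increase with age to explain the trend.

The numbers themselves bother me. DA1 typically has around eight to ten uniglomerular projection neurons, and adults aren't expected to add more. Reaching 21 would need many multiglomerular partners within GH146, or neurons from other glomeruli growing into DA1. That's possible, but it's a large claim.

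Does the equal 72-hour induction really make the ages comparable? This kind of reporter is easiest to trust in young animals, where background has had little time to build. I've limited the ligand window, but the receptor is present throughout adulthood. Synthetic Notch can be cleaved without ligand, and membrane GFP is fairly stable in cells that never divide. Older neurons have had up to six times as long to accumulate signal, and their cleavage or protein clearance may also change. Leaky ligand expression before induction could add to that. Either route could push more somata over my threshold with unchanged wiring, steady expression levels and tight intervals. I don't know that this happens, but nothing in the design excludes it.

So I'm confident I shouldn't write it up as a gain of partners on those counts alone. I'll age uninduced siblings and flies lacking the ligand alongside each cohort, giving the latter the same induction treatment, and check whether the extra labelled neurons have dendrites in DA1. Only an induction-dependent rise in neurons entering DA1 would justify reporting more putative partners.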